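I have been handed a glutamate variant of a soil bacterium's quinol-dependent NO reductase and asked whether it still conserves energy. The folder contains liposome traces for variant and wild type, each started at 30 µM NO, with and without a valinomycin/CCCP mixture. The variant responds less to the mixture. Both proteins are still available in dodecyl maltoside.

A rate measured with ionophores reflects both the loss of the gradient and anything those compounds do to the protein. Valinomycin can inhibit this kind of reductase, and losing about a third of the activity would erase a 1.5-fold stimulation. The evidence for that is narrow, so I need to check both my proteins.

I'll start in detergent, where gradients cannot exist, and calculate f = treated rate / solvent rate for valinomycin, CCCP and the mixture at working concentrations. If CCCP gives f near 1, I'll run fresh liposomes with and without 10 µM CCCP alone. Dividing the old ratios by f would only be approximate, since micelles and membranes take up drugs differently.

The starting NO bothers me too, as it could selectively hold back uncoupled turnover. I'll record to exhaustion and calculate uncoupled / coupled rate at one shared concentration near the optimum, probably 5–10 µM.

Before blaming the mutation, I'll try a second donor system and account for batch leakiness by co-reconstituting an aa3 oxidase, dividing each NO ratio by the oxygen ratio.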